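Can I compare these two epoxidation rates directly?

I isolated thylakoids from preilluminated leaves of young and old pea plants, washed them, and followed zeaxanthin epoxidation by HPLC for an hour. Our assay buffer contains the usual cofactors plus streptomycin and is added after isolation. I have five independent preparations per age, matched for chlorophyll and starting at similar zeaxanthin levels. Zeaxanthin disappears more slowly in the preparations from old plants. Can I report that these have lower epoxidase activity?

Curves like yours arise because preillumination loads the membranes with zeaxanthin, which the epoxidase remaining on them converts through antheraxanthin to violaxanthin once cofactors are supplied. The rate of decline reflects the activity in the tube.

Streptomycin is a concern when it is fed to leaves. There it can slow epoxidation even when Fv/Fm matches the water controls, apparently indirectly and perhaps because photosystem II repair is blocked. Yours went in after isolation, and it does not appear to inhibit the epoxidase in isolated thylakoids. You can make the ordinary comparison.

For each time point, calculate the de-epoxidation state from zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) as 100 × (Z + 0.5A)/(V + A + Z). Fit the initial slope for each preparation, then compare the two sets of five slopes and give the difference with its confidence interval. If the difference holds, report lower epoxidase activity in thylakoids from old plants. Keep the word "thylakoids" in that claim, since washing removes any enzyme that was in the stroma.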